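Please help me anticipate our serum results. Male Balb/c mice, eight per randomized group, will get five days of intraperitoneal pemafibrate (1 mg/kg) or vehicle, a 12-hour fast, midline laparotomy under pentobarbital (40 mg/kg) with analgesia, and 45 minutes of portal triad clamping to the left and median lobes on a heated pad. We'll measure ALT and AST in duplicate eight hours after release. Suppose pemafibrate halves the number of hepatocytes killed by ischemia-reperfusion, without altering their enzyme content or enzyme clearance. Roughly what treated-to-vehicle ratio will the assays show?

Serum activity at eight hours is essentially background plus the enzyme released by dying hepatocytes. With content and clearance unchanged, halving the cells killed halves the second term, so what matters is whether anything else adds much signal or distorts its measurement.

The injections, laparotomy and retraction all injure some muscle, and any haemolysis at collection adds AST. These sources would pull the ratio toward one, but they would have to supply about 40% of the vehicle signal to move it to 0.7. As rough figures, surgery alone gives ALT around 100 U/L or less and AST of a few hundred, whereas 45 minutes of warm lobar ischemia usually gives thousands. A vehicle ALT of 3,000 with a background of 100 would fall to 1,550, a ratio of 0.52. The same AST total with a background of 300 would give 0.55.

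The preparation also acts on the liver. Fasting drains glycogen, pentobarbital depresses breathing and body temperature, and the pad keeps the clamped lobes warm enough to be injured. These set the severity in both groups, and any interaction with pemafibrate is already included in your supposed halving. Pemafibrate could in principle alter transaminase expression through PPARα, but you have excluded that, and at 1 mg/kg too little should remain in diluted serum to disturb the assay chemistry.

Finally, activities in the thousands exceed the linear range of many assays. Reading neat serum could compress the vehicle values most and hide some protection, but routine dilution into range removes that problem.

You should see a treated-to-vehicle ratio of roughly 0.5 for both enzymes, most likely about 0.5 to 0.55 for ALT and 0.55 to 0.6 for AST because of its larger background from outside the liver.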